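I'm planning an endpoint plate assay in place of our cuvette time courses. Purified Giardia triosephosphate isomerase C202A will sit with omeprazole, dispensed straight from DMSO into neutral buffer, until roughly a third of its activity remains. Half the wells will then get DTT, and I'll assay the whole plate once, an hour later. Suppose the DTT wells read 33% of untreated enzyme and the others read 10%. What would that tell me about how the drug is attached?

It would be tempting to call that a threefold rescue and infer a disulfide. But those wells would already have been at about a third when the DTT went in. They would simply have stayed put while the others kept falling. That is how this enzyme behaves with unacidified omeprazole: DTT arrests inactivation without giving back activity or thiols. Nor would the lack of recovery rule out cysteine as the target. The adduct is probably something other than a disulfide, though an inaccessible disulfide remains possible.

My single endpoint lacks the reading that matters most, which is activity at the moment of addition. Only a rise above that value counts as reversal.

I also need thiol counts from a larger parallel reaction, before and after 15 minutes in 5 mM DTT, reducing with and without denaturant. I'll spin, desalt and read with 1 mM Ellman's reagent in 5% SDS, against matching drug-free protein.

I'll add wells to be assayed just before DTT, plus drug-free wells with DTT, and score an unchanged 33% as no reversal.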